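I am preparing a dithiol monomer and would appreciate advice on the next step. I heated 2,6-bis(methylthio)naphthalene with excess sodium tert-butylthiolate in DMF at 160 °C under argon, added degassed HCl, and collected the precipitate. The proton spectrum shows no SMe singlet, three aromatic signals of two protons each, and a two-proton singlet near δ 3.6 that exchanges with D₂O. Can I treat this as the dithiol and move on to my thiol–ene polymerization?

Go ahead with it as naphthalene-2,6-dithiol, after your normal purity checks. Hot thiolate can give a misleading product when the substrate is a 2,2′-bis(methylthio)biaryl, because that arrangement can lose one sulfur and close to a dibenzothiophene. Your sulfurs sit at opposite ends of a naphthalene, with no biaryl bond between them, so that concern does not apply.

The ordinary interpretation is sound. The missing methyl singlet shows that demethylation is complete, and the three aromatic signals fit the symmetric core. The exchangeable singlet, integrating to two protons against six, accounts for both thiols.

Wash the solid and dry it under vacuum to remove DMF and tert-butyl thiol, since leftover monothiol would cap your chains. Collect the characterization that you would for any monomer, and calculate the charge using 192.3 g/mol and two SH groups per molecule. Keep it cold under argon, because aromatic thiols oxidize in air. If it stands for long, recheck the SH integral, then polymerize with equal amounts of thiol and alkene groups.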